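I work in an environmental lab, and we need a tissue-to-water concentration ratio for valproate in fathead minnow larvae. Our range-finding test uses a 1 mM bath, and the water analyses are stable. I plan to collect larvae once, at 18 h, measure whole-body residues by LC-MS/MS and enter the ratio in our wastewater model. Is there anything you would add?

I would add earlier collections, because stable water does not show that the fish are at steady state. In week-old zebrafish, the working expectation for valproate is about 1 : 3 : 1 at 5 min, 1 h and 18 h, with tissue-to-water ratios of only 0.01–0.03. Uptake and elimination can shift, so your endpoint could lie well below an earlier peak. Labs do not all agree, and minnows need their own check.

Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, with six or more larvae per pool and three independent days. Use matrix standards equivalent to 1–100 µM in tissue. Wash for 15 seconds in 1% albumin, and measure carryover with a dip-and-wash group.

At each time, divide ng/g by 144.2 to get approximate µM, then divide by the measured water concentration. Call the ratio steady-state only if it levels off. If it falls, examine final water concentration, pH, fish health and metabolites. Repeat nearer wastewater concentrations, since fractional uptake may be higher in weaker baths.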